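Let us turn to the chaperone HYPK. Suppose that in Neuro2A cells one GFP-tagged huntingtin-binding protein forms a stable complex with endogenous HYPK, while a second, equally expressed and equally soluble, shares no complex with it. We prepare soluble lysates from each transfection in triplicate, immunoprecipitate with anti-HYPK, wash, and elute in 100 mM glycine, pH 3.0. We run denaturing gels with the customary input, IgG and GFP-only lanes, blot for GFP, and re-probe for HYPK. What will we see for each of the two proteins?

Picture the first protein as the cell breaks open. It is already bound to HYPK, and although lysis dilutes it and each wash offers a chance to leave, a stable complex should largely survive cold, mild handling. At pH 3.0 it will probably let go of HYPK as HYPK lets go of the antibody. That costs you nothing, because both land in the eluate and you are about to denature them anyway. The GFP may stop fluorescing, but the blot only needs its epitopes.

The second protein meets beads, antibody and a chaperone during the incubation, so could it stick indiscriminately? To mislead you, it would have to survive washing at a level approaching that of the real partner. It is equally soluble, is no more abundant and has no complex with HYPK, so a trace is the most I would expect. Your IgG and GFP-only lanes will show general bead, antibody or tag binding.

You should see both fusions at similar strength in the inputs. The first should give a clear GFP band in the anti-HYPK eluate, at its own mass plus about 27 kDa, probably representing only a modest fraction of the total input. The second should be absent or at background. The IgG lanes and GFP-only eluate should be essentially free of GFP signal. Re-probing should show similar HYPK recovery in all the anti-HYPK precipitates, confirming that the second protein's empty lane is a true negative.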